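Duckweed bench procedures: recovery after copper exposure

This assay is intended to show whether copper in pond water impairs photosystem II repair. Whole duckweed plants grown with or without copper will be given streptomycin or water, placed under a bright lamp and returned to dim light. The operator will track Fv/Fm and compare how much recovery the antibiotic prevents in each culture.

1. Set aside fronds for pigment analysis from all four groups at every time point. Streptomycin slows zeaxanthin epoxidation in detached Arabidopsis, pea and tobacco leaves after moderate light stress and largely stops it after severe stress. Whether intact duckweed responds this way is unsettled, so assume neither answer.
2. Sample before illumination, at its end and through four hours of recovery, or 16 hours after severe stress. The recovery samples matter most, because zeaxanthin can form normally and still linger.
3. Darken for five minutes, read Fv/Fm and freeze in liquid nitrogen to preserve the pigments. Do this even when fluorescence readings agree, because Fv/Fm can miss retention.
4. Extract in acetone, centrifuge, filter and run reversed-phase HPLC to separate zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V).
5. Calculate the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z), so that samples with different pigment totals are comparable.
6. Compare streptomycin with water in each culture, since higher values with the drug reveal a second change besides blocked repair. Report a copper effect on repair only when both pairs match throughout recovery, and otherwise report an effect on streptomycin-sensitive recovery.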